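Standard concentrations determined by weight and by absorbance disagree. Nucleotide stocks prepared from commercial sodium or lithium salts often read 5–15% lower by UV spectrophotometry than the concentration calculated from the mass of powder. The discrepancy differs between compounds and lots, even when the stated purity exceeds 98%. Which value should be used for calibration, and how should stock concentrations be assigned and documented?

Use the UV concentration. Nucleotide powders contain variable amounts of water and counterion, and the stated purity usually means HPLC peak area, which counts neither. A 5–15% shortfall is therefore normal.

1. Prepare the stock slightly above target, using the lot's formula weight and water content where given. Adjust to about pH 7 if necessary.
2. Make three independent dilutions in neutral buffer to an absorbance of 0.3–0.8, and read against that buffer in a quartz cuvette. Aim for agreement within 2%.
3. Calculate concentration as absorbance times dilution factor, divided by extinction coefficient and path length. Usual coefficients, per molar per cm, are 15,400 for ATP at 259 nm, 13,700 for GTP at 253 nm, about 9,000 for CTP at 271 nm and 10,000 for UTP at 262 nm.
4. Check purity by HPLC, because UV counts the corresponding mono- and diphosphates too. Multiply by the main peak's area fraction when these are significant.
5. Record supplier, lot, salt form, mass, volume, buffer, pH, wavelength, coefficient and its source, readings, purity, assigned concentration and date.
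6. Freeze single-use aliquots at −80 °C, or −20 °C for shorter storage, and recheck purity periodically.

For a gap well above 15%, check the formula weight, pipettes and photometer. Where traceability is required, use a certified solution or quantitative NMR.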